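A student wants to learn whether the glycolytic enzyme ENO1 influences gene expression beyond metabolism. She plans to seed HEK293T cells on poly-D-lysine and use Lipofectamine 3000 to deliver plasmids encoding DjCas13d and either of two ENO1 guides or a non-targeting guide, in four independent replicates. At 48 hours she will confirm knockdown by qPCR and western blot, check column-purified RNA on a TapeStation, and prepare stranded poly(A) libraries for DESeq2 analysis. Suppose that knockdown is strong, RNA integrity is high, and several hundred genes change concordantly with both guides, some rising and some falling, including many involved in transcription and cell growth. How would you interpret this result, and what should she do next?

Two guides agreeing makes sequence-specific off-target effects unlikely, and the non-targeting control covers lipid, plasmid and Cas13 expression. But does that control contain the same active enzyme? Cas13 switches on its nuclease when it binds a target, and can then cut bystander RNAs. Both ENO1 guides activate it, while the non-targeting guide leaves it largely idle. We have therefore changed ENO1 and cellular RNase activity together.

How much should that worry us? DjCas13d is regarded as relatively low in collateral activity, but this activity rises with target abundance. Labs have reported mixed results on whether it becomes substantial for this enzyme. ENO1 is among the more abundant messages in these cells, and transient transfection supplies plenty of enzyme. Both guides could thus produce the same artefact, and strong knockdown offers no reassurance.

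High RNA integrity argues against wholesale destruction, but the TapeStation mostly reports ribosomal RNA and could miss modest messenger RNA cleavage. Nor do rising genes clear us. Stress responses induce some transcripts, and normalisation makes relatively spared ones appear to rise. Transcription and growth genes are just what we might expect to move.

Even if the changes do follow ENO1 loss, slowed glycolysis could explain them. The transcript can also yield MBP-1, a shorter product linked to MYC repression, so knockdown alone cannot assign a non-metabolic role to the enzyme.

I would read this as a response to targeting ENO1 with Cas13, with a substantial risk that collateral cleavage contributes. I am confident the design cannot separate these explanations, though unsure which dominates. She should first repeat the knockdown to similar depth with CRISPRi, against its own control. For changes that survive, she should then compare rescue by wild-type and catalytically inactive ENO1 at near-normal levels. Rescue by the inactive protein, while glycolysis stays impaired, would support a role beyond metabolism.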